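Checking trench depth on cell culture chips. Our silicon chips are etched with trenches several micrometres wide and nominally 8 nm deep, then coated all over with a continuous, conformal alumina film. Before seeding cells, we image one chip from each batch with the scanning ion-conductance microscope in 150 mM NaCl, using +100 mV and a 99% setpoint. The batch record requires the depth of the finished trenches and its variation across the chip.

Read the depth directly from the scans at the usual bias.

1. Check that the batch sheet lists the standard coating. Nanometre steps are distorted when the upper and lower surfaces differ in charge, because the pipette then hovers at different distances over them. Averaging polarities does not cure that. On these chips, ridge and floor are both alumina in the same solution, so the hovering distance cancels and no correction is needed.
2. Let the current settle before scanning, because drift changes the effective setpoint.
3. Include a ridge on each side of the trench, so that tilt can be distinguished from depth.
4. Fit and subtract a plane using the ridges alone. Including the trenches can bias the fit.
5. Exclude the walls, which the pipette blurs, and make a histogram of the remaining heights. The distance between the ridge and floor peaks is the depth.
6. Repeat at the centre and near the edges of the chip, since etching may be uneven. Enter the mean, spread and imaging settings in the batch record.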